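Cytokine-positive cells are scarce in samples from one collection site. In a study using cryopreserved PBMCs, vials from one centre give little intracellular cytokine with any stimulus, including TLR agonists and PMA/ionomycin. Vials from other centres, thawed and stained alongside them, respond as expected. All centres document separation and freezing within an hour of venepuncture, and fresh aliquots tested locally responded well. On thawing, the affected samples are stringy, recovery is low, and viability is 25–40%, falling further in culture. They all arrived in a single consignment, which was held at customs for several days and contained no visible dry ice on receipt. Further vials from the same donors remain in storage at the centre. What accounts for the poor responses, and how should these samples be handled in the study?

The consignment almost certainly warmed or thawed when its dry ice ran out at customs. Good fresh responses and normal results from other centres point away from the donors and the assay. Dead cells release DNA, causing the stringiness and poor recovery, and the failure with PMA/ionomycin fits general cell damage.

Quarantine the whole consignment and exclude it from functional analyses, recording the results as missing because of a shipping failure rather than as low responses. DNase and dead-cell gating can improve the plots, but the survivors are stressed and unrepresentative. Document the deviation, obtain any temperature records, and apply the same acceptance criteria to every centre, for example at least 70% viability and a passing positive control.

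Before shipping replacements, have the centre thaw two or three retained vials and check recovery, viability and PMA/ionomycin responses. Good results confirm transit damage. Poor results mean its freezing and storage also need investigating, since fresh testing did not cover those steps.

Send the replacements in a liquid nitrogen dry shipper with a temperature logger and customs paperwork arranged in advance. Split them between two consignments, keep a reserve where possible, and assay them alongside other centres' samples. If shipping remains unreliable, have the centre stimulate and fix cells locally, with shared reagents and a common control donor.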